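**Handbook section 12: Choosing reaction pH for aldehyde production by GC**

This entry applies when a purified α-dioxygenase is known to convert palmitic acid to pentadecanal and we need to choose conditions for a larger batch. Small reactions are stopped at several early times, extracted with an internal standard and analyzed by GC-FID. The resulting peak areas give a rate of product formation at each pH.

1. **Give each pH range its own buffer at 0.1 M.** Use acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10. A universal mixture exposes every sample to any inhibitor it contains, which can both lower and reshape the curve.
2. **Leave out phosphate, PIPES, HEPES and MOPS at first.** These can cost the enzyme much of its activity, whether you detect oxygen or aldehyde.
3. **Hold substrate and 1% Triton X-100 constant.** Detergent has a large effect on the rate.
4. **Set pH at reaction temperature and recheck before quenching.** Acetate at 6 and Tris at 7 have little capacity.
5. **Run pH 9 in Tris and in glycine, and report both.** Disagreement at equal pH points to the buffer.
6. **Vet substitutes by adding them to a pH 7 Tris reaction.** With pH and ionic strength fixed, a concentration-dependent loss exceeding replicate variation disqualifies them.
7. **Repeat these checks for each new enzyme, and verify narrow peaks in another buffer.** The guidance rests on few family members.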